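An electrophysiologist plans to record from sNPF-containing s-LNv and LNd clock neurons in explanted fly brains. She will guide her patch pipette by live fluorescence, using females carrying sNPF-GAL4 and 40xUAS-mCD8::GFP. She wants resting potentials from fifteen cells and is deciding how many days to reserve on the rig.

**How many visible targets should she expect?** She should expect about none. Although six per hemisphere contain the peptide, this driver rarely marks them, even after antibody staining. Males offer under 0.5 of each type per hemisphere.

**How can she check?** Because the evidence covers few flies of one line, she should stain her own around ZT20, identify cells by Timeless and PDF, and score their GFP.

**What if they are dark but the mushroom bodies are bright?** The preparation worked, so she should validate another driver before booking the rig.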